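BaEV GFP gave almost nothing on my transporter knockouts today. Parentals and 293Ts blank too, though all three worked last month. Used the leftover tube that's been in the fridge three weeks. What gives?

The tube has most likely lost its titre. Enveloped vectors decay at 4°C, and three weeks can finish off a modest BaEV prep. With parentals and 293Ts blank too, this run says nothing about your knockouts.

1. Thaw a fresh aliquot from −80°C and run a few dilutions on 293Ts beside the fridge tube, using your usual enhancer. Read at 72 hours. If only the fresh one works, bin the leftover.
2. If both are blank, check the cytometer with known GFP-positive cells. Green cells under the microscope also point to detection.
3. If detection is fine, or you have no frozen stock, make and titre a new batch.

Repeat the knockouts alongside parentals, ideally with a VSV-G GFP control to show they're still transducible. Freeze single-use aliquots, and limit fridge storage to a few days.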